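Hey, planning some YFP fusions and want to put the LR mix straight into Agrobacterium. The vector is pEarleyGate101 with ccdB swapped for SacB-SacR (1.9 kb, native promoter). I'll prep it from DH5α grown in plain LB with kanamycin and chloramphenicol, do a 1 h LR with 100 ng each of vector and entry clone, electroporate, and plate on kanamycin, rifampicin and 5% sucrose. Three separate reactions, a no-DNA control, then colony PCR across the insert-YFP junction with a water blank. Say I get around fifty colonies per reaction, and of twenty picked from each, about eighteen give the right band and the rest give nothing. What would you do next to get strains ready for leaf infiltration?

Standard Gateway selection was developed in E. coli and relies on CcdB poisoning the host's gyrase. That selection is ineffective in Agrobacterium, so unreacted vector would normally survive. SacB instead requires expression of levansucrase and a Gram-negative envelope sensitive to its products, both of which Agrobacterium provides. Escape through sacB mutation is possible, but eighteen positives in twenty puts all background at only about 10%. The negatives can simply be discarded.

Residual LR DNA on the plate could also give a junction band, which a water blank would not reveal. However, so little recombined DNA spread over a plate is unlikely to explain clear bands in most colonies, and routine restreaking removes it.

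The colonies can therefore be taken forward directly. Restreak two or three positives per construct on kanamycin, rifampicin and sucrose, repeat the PCR, and sequence an amplicon to confirm that the insert is in frame with YFP and lacks a stop codon. Grow confirmed clones at 28°C, including any helper plasmid selection, and freeze glycerol stocks. For infiltration, resuspend fresh cells at an OD600 of about 0.5 in 10 mM MES at pH 5.6, 10 mM MgCl2 and 100 to 200 μM acetosyringone, and leave them for two to three hours.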